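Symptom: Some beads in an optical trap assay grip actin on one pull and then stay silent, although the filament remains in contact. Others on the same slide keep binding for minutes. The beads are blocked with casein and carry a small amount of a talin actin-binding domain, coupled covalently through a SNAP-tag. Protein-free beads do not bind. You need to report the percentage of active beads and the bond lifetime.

Probable cause: Load is removing talin adsorbed to the casein. Covalent coupling and blocking do not exclude this, and protein-free controls cannot detect it.

Remedy: Score a bead as active only after two or more separate loaded events, allowing ample time for rebinding. Report one-time binders separately and keep them in the total tested, but discard their lifetimes, which anchor failure may shorten.

Check: How often this happens is not established. Process ligand-free beads identically, including incubation with the complete talin fusion. If they pass, improve washing or demand more events.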